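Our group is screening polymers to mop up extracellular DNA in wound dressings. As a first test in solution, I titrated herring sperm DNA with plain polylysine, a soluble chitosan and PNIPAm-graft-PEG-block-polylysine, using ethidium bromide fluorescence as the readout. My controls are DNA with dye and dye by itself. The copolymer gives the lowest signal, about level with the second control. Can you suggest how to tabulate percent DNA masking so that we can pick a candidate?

Hold off on the table until each polymer has its own background curve. Your apparent winner belongs to a family that can quench ethidium by approximately 25% without DNA. Part of its lead could come from dimming the dye, with appreciable DNA still unmasked.

Repeat each titration with and without DNA on one plate, keeping concentrations, buffer, dye and incubation alike. At every dose, call the reading with DNA S and the reading without it P. With D for your DNA control and B for dye by itself, tabulate 100 × (S − P)/(D − B). Lower values mean less dye access, so compare where the three curves plateau.

List 1 − P/B beside each entry to show the quenched fraction. Evidence for the 25% is limited, and it says nothing about your other candidates. A shared blank is justified only if that column is zero within error.

The copolymer may still win, since quenching is compatible with strong binding. As the correction cannot capture quenching of intercalated dye, confirm your choice by gel retardation.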